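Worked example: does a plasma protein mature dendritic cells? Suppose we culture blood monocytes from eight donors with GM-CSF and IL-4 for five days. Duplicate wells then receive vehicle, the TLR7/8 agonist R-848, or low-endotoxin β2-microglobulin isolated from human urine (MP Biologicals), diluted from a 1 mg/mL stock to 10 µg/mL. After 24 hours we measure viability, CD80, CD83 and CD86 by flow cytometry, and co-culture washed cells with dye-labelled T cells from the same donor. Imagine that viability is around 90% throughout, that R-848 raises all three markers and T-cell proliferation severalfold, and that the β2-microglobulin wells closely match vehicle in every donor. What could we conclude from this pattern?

At 10 µg/mL for 24 hours, this β2-microglobulin does not detectably mature monocyte-derived dendritic cells. R-848 shows that the cells could mature and that both readouts could detect it, high viability excludes toxicity masking a response, and agreement across eight donors makes a sizeable missed effect unlikely.

Could the protein simply be inactive? It would need to have lost most of its native structure, but β2-microglobulin is a small, fairly robust, disulfide-bonded protein, and nothing here suggests damage. The dose is also roughly five times the normal plasma level, leaving room for some loss. The negative result stands, with neither the markers nor T-cell stimulation rising above vehicle.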